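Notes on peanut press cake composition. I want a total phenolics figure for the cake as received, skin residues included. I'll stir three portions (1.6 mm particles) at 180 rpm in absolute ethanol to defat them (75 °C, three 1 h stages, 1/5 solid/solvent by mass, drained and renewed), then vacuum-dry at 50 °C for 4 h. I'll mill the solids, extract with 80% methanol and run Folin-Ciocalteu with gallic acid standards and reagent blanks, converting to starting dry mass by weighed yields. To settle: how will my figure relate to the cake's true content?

The figure will underestimate the phenolics in the cake as received, probably substantially. It will represent what remains extractable after ethanol treatment.

The reason is that the defatting is also a phenolic extraction. Peanut skins are rich in catechins and procyanidins, and these, like the free phenolic acids, dissolve in hot ethanol. For the loss to be negligible, the solvent would have to barely reach or dissolve them. Absolute ethanol is less effective than aqueous alcohol, and 1.6 mm particles slow diffusion, but three stirred hours at 75 °C with fifteen parts of solvent in total give ample opportunity, especially for thin skin fragments. Each draining discards phenolics with the oil. Heat may add some oxidation, though leaching should be the main loss.

Converting by weighed yields only corrects the mass basis and cannot restore phenolics that left in the liquid. The gallic acid standards and reagent blanks never pass through defatting, so they will not reveal the loss.

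Change to the plan: mill the untreated cake and extract it directly with 80% methanol, defatting first with cold hexane if the oil interferes. If ethanol defatting has to stay, assay the pooled ethanol liquors too and add their phenolics to those in the solids, on a starting dry mass basis. Report the result as extractable phenolics in gallic acid equivalents, since aqueous methanol leaves wall-bound phenolics behind.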